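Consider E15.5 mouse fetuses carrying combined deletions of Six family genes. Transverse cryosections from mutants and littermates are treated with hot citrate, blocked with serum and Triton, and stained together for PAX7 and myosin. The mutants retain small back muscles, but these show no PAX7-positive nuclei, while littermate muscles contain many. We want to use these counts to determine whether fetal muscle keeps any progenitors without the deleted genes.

Let a progenitor contain an amount p of PAX7, and let the protocol yield signal s per unit of protein. The cell is counted when sp exceeds a threshold T. For N progenitors,

expected count = N × fraction with p > T/s.

Littermates establish only that normal p exceeds T/s. SIX proteins act upstream of Pax7, so mutant p may be lower, and the fraction can approach zero while N does not. Identical processing equalizes s and T but leaves this bias intact.

It follows that we must raise s without raising background, and judge success in mutant muscle. Before blocking, immerse sections in −20°C acetone for 10 minutes and air-dry for 10 minutes. Support for this step is sparse and its gain is unquantified, so compare acetone, citrate and both on adjacent mutant back sections, with no-primary controls. Use the best for both genotypes.

Because N also depends on muscle size, divide counts by myosin-positive area, keeping intensity separate. Because p could be zero in surviving cells, check MYOD, myogenin or a lineage reporter before claiming absence.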